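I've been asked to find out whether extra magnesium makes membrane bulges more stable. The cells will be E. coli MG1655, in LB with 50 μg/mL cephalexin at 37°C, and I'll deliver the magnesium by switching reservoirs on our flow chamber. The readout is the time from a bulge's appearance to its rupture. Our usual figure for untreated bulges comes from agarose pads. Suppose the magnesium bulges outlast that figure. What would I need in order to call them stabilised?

A quick comparison with the pad figure could make magnesium look protective even if it did nothing. In these cells, perfusion alone lengthens the average bulge lifetime.

So I need a second channel with the same flow rate, cephalexin and reservoir switch, lacking only the extra magnesium. I'll score both identically and take the magnesium mean minus that channel's mean as the effect.

Why should bulges last longer in a chamber? Probably because flow pulls some off their cells, after which they can sit intact without growing. Confinement, medium renewal or drug delivery might also affect the attached ones. I don't have to settle this, because the second channel shares all those conditions whichever is responsible.

I'll also try treating detachment as its own outcome, noting when it happens and listing the detached fraction beside each channel's lifetimes. A free bulge's survival isn't its cell's survival. I can't count on that scoring to recover pad values, so I'm booking two channels for every session, starting with the first.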